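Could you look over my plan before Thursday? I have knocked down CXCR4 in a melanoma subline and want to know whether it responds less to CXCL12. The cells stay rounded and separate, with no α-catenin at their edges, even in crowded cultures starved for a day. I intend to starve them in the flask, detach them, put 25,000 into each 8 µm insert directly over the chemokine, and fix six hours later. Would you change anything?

Keep your schedule. Seeding straight over attractant misleads when you are testing restraint by cell–cell junctions, because detachment frees the controls too. That question calls for a dense layer starved on the filter first. Your cells stay separate even when crowded and starved, and you are measuring individual responses to a chemokine, so there is nothing to rebuild.

Plate equal numbers of live knockdown and control cells, with and without CXCL12. Fix at six hours, count the undersides, and express knockdown migration relative to that day's control across independent repeats.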